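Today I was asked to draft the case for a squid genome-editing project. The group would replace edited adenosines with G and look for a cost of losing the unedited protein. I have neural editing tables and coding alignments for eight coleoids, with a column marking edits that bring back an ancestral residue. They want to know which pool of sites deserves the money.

I am tempted to drop the marked rows as mere repairs. But that column only tells me G was once tolerated, which useful editing also requires. I could lose good candidates and keep unmarked ones that now prefer G.

First I need evidence that these sites resist becoming G. For each lineage, I will hide its sequence during filtering and call ancestral editing from two other species, at least one descended from the ancestor.

I will count recoding and silent sites above 10% editing (N, S) and below 5% (Nw, Sw). Suppose editability is worthless, weak sites prefer A, and stronger unwanted edits are purged at least as well. Then at most NA = S × Nw/Sw prefer A. With matched background nonsynonymous and synonymous A-to-G rates, I expect at least NA × RN + (N − NA) × RS replacements.

A shortfall beyond simulated sampling error would justify screening the shared, strong pool, though it would name no individual target. Labs disagree about this signal, so before we spend anything I will change the species set, then separately the ancestral calling rule.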